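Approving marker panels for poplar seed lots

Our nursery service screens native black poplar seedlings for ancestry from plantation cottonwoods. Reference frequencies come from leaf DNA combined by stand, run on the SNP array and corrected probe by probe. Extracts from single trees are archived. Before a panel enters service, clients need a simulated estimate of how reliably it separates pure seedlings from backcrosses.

1. Genotype the trees from several pools separately, preferably avoiding calibration trees. Compute genome-wide and panel Fst both ways against one reference. Pools can overstate divergence despite an excellent r², and withheld pools share the bias, so this comparison is needed to size it.

2. Set pooled zeros to ε and ones to 1 − ε, because rare alleles may have been missed. Use 0.025 until the true frequencies of missed alleles suggest a better value.

3. In every population with pooled data, sample each frequency f from Beta(kf, k(1 − f)), initially with k = 200. Retain the first value closer than f to the other parent's frequency. Unrestricted sampling would add further noise.

4. Check that panel Fst between simulated parents has dropped by at least the excess from step 1. If it has not, decrease k to strengthen the shift. Then score simulated hybrids.

5. Rerun with populations unused in SNP selection, which is a separate source of optimism.

6. Label the adjusted frequencies as deliberately conservative. The procedure has been evaluated only in simulation, so check known crosses where available.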